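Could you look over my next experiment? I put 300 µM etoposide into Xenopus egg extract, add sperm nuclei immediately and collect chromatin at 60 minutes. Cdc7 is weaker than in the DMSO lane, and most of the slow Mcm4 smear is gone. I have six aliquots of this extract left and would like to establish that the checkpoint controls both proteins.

Spend those aliquots on changing when the drug goes in. Etoposide traps topoisomerase II on decondensing sperm, leaving small nuclei with less Cdc7 regardless of checkpoint activity.

Start the sperm at 23 °C and add drug or DMSO at about 30 minutes, once you can see formed nuclei. Compare this with dosing at 0 and 15 minutes, each with and without 5 mM caffeine. Harvest at 40, 60 and 90 minutes, counting from sperm addition.

Record nuclear size, probe for topoisomerase II, Cdc7, Mcm4 and the phosphatase PP1, and verify checkpoint activation after late dosing. Halve the Mcm4 band by height and calculate 100 × upper signal / total signal.

Expect late dosing to preserve Cdc7 and the smear. After early dosing, caffeine should restore only the smear. Losing it probably takes both the Cdc7 shortage and checkpoint-recruited PP1, since the kinase is ordinarily in excess.

Other labs have had mixed results, so let your own timing comparison decide whether this applies to your extract.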